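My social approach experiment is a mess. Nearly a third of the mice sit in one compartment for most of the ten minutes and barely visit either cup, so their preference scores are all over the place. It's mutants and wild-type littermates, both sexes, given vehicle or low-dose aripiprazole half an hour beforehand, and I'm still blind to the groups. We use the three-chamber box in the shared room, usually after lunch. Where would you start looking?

I'd start with locomotion, because my first suspect is the aripiprazole. Even low doses can reduce activity in mice. Pull distance travelled and chamber entries from the habituation videos, then ask a colleague to check whether the sitters cluster by treatment, genotype, sex or test day. Write down your exclusion rules first, and have them report only the overall pattern so you stay blind.

These are the causes I'd consider, in order:

- Drug-related inactivity should show up during habituation, with mice resting wherever they happen to stop. Pilot a half and a quarter of your dose in an open field at 30 minutes, in both genotypes, since mutants may be more sensitive.
- Fear or disturbance looks like freezing and corner hugging, often on particular days. Book a quiet slot, use even lighting around 20 to 30 lux, allow an hour to acclimatise, and tunnel handle for several days beforehand.
- Ordinary sleepiness is plausible if after lunch falls in the middle of their light phase, especially if vehicle mice curl up too. Try early in the dark phase.
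- Low exploration may come with the mutation or background, particularly 129 strains. Sitters would then track genotype or litter regardless of treatment.
- Side bias is likely if they all choose the same end. Screen off the box, even out the lighting and counterbalance the stranger's side.

For the existing data, analyse time sniffing each cup alongside distance travelled, because a preference ratio built on a few seconds is mostly noise. Don't simply drop the sitters, as inactivity may be a real treatment or genotype effect. Report their numbers per group, and show results with and without a minimum such as 20 seconds of total sniffing.

Next time, give ten minutes of habituation and check that each mouse visits both sides. If many still sit, switch to a single arena with one cup, or free interaction with a juvenile, both of which demand less exploration.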